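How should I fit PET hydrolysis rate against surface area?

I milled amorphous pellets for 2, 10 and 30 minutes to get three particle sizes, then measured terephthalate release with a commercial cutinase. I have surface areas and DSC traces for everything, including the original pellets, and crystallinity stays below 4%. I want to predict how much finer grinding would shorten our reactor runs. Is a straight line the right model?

First compare the glass-transition step height, ΔCp, in each powder's first heating with that of the pellets. Grinding can convert mobile amorphous PET into less degradable rigid amorphous PET while crystallinity stays flat, so milling time may have changed more than area.

ΔCp is the baseline offset (W/g) divided by heating rate (K/s). The mobile fraction is ΔCp/(0.405 J/(g·K)). Subtract that and fractional crystallinity from one for the rigid fraction. If these shift beyond uncertainty, your slope mixes two effects. Fit sieve cuts from one cold-milled batch instead, checking each likewise.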